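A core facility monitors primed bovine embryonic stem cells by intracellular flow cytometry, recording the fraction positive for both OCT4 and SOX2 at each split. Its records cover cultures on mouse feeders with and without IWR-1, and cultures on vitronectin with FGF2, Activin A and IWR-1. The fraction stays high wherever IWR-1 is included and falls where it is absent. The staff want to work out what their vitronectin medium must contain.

The double-positive fraction falls when WNT signaling stays above what the cells tolerate. As a bookkeeping model, write

S = r × (E + F + C),

where E is the cells' own contribution, F comes from feeders, and C comes from an added activator. The factor r is 1 without IWR-1 and smaller with it. Markers disappear when S exceeds a threshold T.

The feeder records imply E + F > T. Needing the inhibitor on vitronectin requires E > T, which does not follow. Only withdrawal on vitronectin tests that. An unchanged fraction could also mean the cells have stopped responding to WNT, so we must raise C, and then lower r to see whether that protects them. This gives the procedure.

1. Adapt at least two lines to vitronectin in N2B27 with 1% low-fatty-acid bovine serum albumin, 20 ng/mL each of FGF2 and Activin A, and 2.5 µM IWR-1.
2. Cross the presence or absence of IWR-1 with the presence or absence of 3 µM CHIR99021.
3. Include withdrawal on feeders as a control for marker loss.
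4. Split 1:5 to 1:10 every three to four days, seeding with 10 µM Y-27632.
5. After four to five passages, compare growth and double-positive fractions, gating out mouse cells.

On vitronectin, expect loss only with CHIR99021 alone. That places E below T and shows that the cells still respond. Loss with neither compound means keeping IWR-1 and investigating residual feeders or endogenous WNT. Experience across labs is mixed, so measure this locally.

F is inferred, since the substrate and Activin A also changed. To probe it, match Activin A and apply feeder-conditioned medium with and without IWR-1. Finally, a few passages cannot establish lasting stability. Confirm that, along with karyotype and differentiation capacity, before changing the standard medium, and retain the inhibitor for derivation and feeder culture.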